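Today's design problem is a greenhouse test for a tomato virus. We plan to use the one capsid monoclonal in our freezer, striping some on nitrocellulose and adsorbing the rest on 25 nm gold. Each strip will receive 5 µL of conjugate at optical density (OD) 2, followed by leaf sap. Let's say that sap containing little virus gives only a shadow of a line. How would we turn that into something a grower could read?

Most of you will want to add gold, reasoning that a capsid has binding sites to spare. Yet lumpy skin disease virus is multivalent too, and when antibody 2F10 both captures and detects it, raising conjugate from OD 0.5 to 2 weakens the line. So does putting more antibody on each particle. A plausible, unconfirmed reason is that the detector hides the sites the membrane needs.

Don't turn that into a universal rule, because labs' results disagree. Foot-and-mouth disease virus strips show a similar fall, while a single-clone Salmonella strip improves until background stops it around OD 4–6. For our tomato virus, we have to look both ways.

First, establish the smallest antibody loading that stops salt from turning the gold blue. Second, prepare four conjugates, at 0.5, 1, 1.5 and 2 times that loading. Take their spectra, since the lightest coat may let the particles clump.

Third, and this is the heart of it, vary coating and concentration together. Bring each conjugate to OD 0.5, 1, 2, 4 and 8. Four coatings at five concentrations make twenty conditions. Every strip gets 5 µL, because the gold delivered depends on volume as well as OD, and every condition gets both healthy sap and weakly positive sap.

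Fourth, discard any condition that draws a line with healthy sap, and take the darkest of the rest. Recheck it in duplicate alongside half and twice its OD. Fifth, compare it with the original recipe on serially diluted antigen, since intensity alone doesn't tell you the detection limit.

Should a second antibody against a different epitope become available, use the pair if healthy sap stays blank, and titrate afresh, because pairs can be overloaded too. Until then, give the grower more gold only where it strengthens the line cleanly, and cut back where it fades.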